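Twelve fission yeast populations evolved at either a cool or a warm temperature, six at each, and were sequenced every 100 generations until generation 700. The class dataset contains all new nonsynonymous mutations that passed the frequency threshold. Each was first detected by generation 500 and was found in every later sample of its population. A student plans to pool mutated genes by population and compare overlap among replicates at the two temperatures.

Question 1. When can pooling across dates give a misleading comparison?

Answer. It can mislead when one treatment has more mutations detected on only one date. Those in unshared genes increase the union in J = |A∩B| / |A∪B| and make replicates look less alike. Frequency thresholds and chance-overlap corrections do not solve this, so such data call for analyses with and without the single detections.

Question 2. Could that be happening in this dataset?

Answer. It could not. Every mutation was present at generations 500, 600 and 700, so each has at least three detections. Requiring two would remove nothing, and both analyses would use identical gene sets.

Question 3. How should the student proceed?

Answer. She should follow her plan. She calculates J for the fifteen pairs at each temperature and takes the difference between the means. She tests it by shuffling temperature labels among whole populations, because pairs share members. Any difference describes the repeatability of lasting changes, although it does not show that each gene was under selection.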